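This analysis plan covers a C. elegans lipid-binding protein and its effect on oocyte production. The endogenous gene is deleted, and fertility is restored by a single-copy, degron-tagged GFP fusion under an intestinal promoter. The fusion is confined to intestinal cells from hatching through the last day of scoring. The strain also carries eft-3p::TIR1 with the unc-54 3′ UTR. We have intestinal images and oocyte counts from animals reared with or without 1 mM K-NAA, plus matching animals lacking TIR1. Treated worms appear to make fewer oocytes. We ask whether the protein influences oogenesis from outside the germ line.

Analyze this as an ordinary somatic depletion, and attribute a confirmed oocyte defect to loss of the intestinal protein.

Extra work is needed when a tagged protein occupies both soma and germ line. Although designed to be somatic, eft-3p::TIR1 can strongly deplete the germline pool during long auxin exposures. Assigning a site of action then requires measuring the target in germ cells and comparing germline-only with single-tissue depletion. Here the endogenous gene is deleted and the only remaining product stays in the intestine throughout the experiment. Any TIR1 in germ cells would have no target.

The analysis will proceed as follows.

1. Code the images to conceal treatment, and compare animals at the same adult stage, since delayed maturation could lower oocyte counts.

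2. Measure intestinal GFP at fixed imaging settings. Obtain background from TIR1 animals without the fusion, because gut granules autofluoresce.

3. Calculate the fraction remaining as (test − background)/(reference − background). The reference is the fusion strain without TIR1.

4. Apply that calculation to untreated TIR1 animals too. The driver can cause partial degradation without auxin, which could shrink the apparent treatment effect.

5. Estimate the change in oocyte count caused by auxin in the TIR1 strain, and subtract the corresponding change in the strain without TIR1. Report the difference with a confidence interval, accounting for plate and experimental day.

6. If intestinal protein and oocyte counts both fall specifically with TIR1 and auxin, conclude that the intestinal protein supports oogenesis non-autonomously. This conclusion needs no germline-only depletion arm.

Germline activity of the driver rests on narrow evidence, and results vary among laboratories. Anyone extending this plan to an endogenously tagged protein that is present in germ cells should check for it by imaging those cells under their own treatment conditions.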